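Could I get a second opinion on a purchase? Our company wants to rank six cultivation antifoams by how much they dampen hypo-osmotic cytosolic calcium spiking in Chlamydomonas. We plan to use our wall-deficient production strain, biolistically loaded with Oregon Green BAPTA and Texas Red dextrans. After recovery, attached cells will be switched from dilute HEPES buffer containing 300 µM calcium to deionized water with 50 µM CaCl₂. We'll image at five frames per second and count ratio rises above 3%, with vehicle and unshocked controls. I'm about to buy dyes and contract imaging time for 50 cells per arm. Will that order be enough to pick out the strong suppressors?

Fifty cells per arm is enough if the vehicle cells respond reliably. A fall from 70% responding to 20%, for example, would be clear even with six comparisons. If only a few controls spike, though, there is nothing to suppress, so the baseline matters more than the count.

The optics seem reasonable. Five frames per second should catch transients lasting seconds, dextrans resist sequestration, and Texas Red corrects for much of the movement and swelling. Your unshocked controls will show whether 3% clears the noise. Lowering calcium to 50 µM still leaves a steep inward gradient, so I would not expect that alone to abolish the response.

The strain is harder to dismiss. It is tempting to assume that a cell without a wall swells more and therefore signals more strongly. But Chlamydomonas expels water through contractile vacuoles, which lets wall-deficient cells live in dilute media, and going from dilute buffer to water is a small absolute osmotic step. Mechanosensitive channels respond to membrane tension and mechanical coupling, both of which may differ when the cell can change shape freely with no wall to press against. Your cells could accommodate this shock with little or no repetitive spiking. I am unsure whether they will, but I would not assume that the behaviour of walled cells carries over, and a silent baseline would make all six antifoams look alike at any sample size.

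I would hold the full order and buy one session first, comparing about twenty vehicle-treated production cells with twenty walled wild-type cells under this exact shock. If most production cells spike, 50 per arm should identify the strong suppressors. If only the walled cells do, run the ranking in those, recognising that it may not describe your production strain.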